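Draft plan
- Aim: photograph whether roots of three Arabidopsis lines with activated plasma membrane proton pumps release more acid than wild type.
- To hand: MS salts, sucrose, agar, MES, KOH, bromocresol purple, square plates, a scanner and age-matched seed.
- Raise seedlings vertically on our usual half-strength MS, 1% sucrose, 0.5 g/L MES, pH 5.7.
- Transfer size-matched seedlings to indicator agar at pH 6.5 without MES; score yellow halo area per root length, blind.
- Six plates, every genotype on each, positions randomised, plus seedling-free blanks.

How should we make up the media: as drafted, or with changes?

The ingredient that could defeat this assay is MES, since a buffer would soak up the protons you want to see. You have it only in the growth medium, where it helps all four genotypes develop at a similar pH, and have left it out of the indicator agar. Some could travel on the roots, but 0.5 g/L is only about 2.5 mM, and a thin surface film will disperse into a much larger volume of agar. With size-matched seedlings, that small carryover should also be similar across genotypes. A wash would add handling damage for little gain, and growing without MES would let the lines alter their own conditions before the comparison began.

The starting pH suits the dye. Bromocresol purple changes from purple to yellow between roughly 6.8 and 5.2, so at 6.5 you begin near the purple end with most of the transition available. Starting at the growth pH would leave the background already yellowish, while going much higher would demand more acid before anything showed. Moving from 5.7 to 6.5 may itself affect pumping, but wild type undergoes the same shift, and KOH is all you need for the adjustment.

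Unbuffered agar can drift as it takes up carbon dioxide, and differences in depth can change halo size. Your seedling-free blanks will show drift, while having every genotype on each of six plates, in random positions, keeps plate differences from posing as a genetic effect. Activated pumps might also change root growth, but size matching and scoring per root length address that, and blind scoring protects the judgement of where a halo ends.

The halos will report net acidification around the root, which is the comparison you want to photograph. You are not trying to extract an absolute proton flux, so there is no call for electrodes or further reagents. Make up both media as drafted, with MES at pH 5.7 for raising the seedlings and no MES at pH 6.5 for the indicator plates.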